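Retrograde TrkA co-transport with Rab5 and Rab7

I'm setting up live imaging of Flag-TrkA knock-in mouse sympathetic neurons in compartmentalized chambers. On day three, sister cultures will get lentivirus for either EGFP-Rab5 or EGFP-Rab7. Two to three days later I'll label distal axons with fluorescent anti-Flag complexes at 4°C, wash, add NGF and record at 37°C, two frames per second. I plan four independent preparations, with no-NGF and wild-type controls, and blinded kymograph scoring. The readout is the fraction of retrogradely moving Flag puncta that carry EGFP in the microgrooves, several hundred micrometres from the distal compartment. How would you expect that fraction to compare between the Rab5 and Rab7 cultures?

I start with where the imaging happens. Rab5 marks newly formed endosomes near the site of uptake, whereas Rab7 accompanies maturation and long-range dynein transport. A punctum several hundred micrometres into a groove has been travelling for at least several minutes, plus its sorting time distally, which should usually be enough for Rab conversion.

Could overexpression blur that? Excess EGFP-Rab5 can enlarge endosomes and delay its own removal, but it would have to persist on most moving carriers to erase the difference. That seems unlikely with moderate lentiviral expression, and I would avoid very bright axons with swollen endosomes.

I also wonder about untransduced axons, whose Flag puncta would all score as negative. A large difference in transduction between the viruses could distort the comparison, but scoring only EGFP-expressing axons and requiring sustained co-movement deals with that.

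I expect the fraction to be clearly higher in the Rab7 cultures, probably a majority of retrograde Flag puncta, against a small minority with Rab5. Rab5 overlap should be more evident in distal axons, on stationary or locally moving puncta. No-NGF cultures should show little retrograde Flag traffic, and wild-type cultures essentially none.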